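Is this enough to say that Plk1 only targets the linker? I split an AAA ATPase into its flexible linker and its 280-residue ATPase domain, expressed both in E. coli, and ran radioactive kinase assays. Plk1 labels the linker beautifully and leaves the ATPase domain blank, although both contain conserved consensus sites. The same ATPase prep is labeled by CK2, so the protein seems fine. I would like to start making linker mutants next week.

Patterns like yours can arise from the way bacteria handle the two pieces. Flexible linkers tend to emerge soluble and accessible, whereas large domains may misfold and conceal their sites. A domain can therefore score negative even when a shorter part of it labels efficiently. CK2 doesn't settle the matter, because it may use other residues that remain exposed.

Before excluding the domain, make two constructs per predicted cluster, one near 200 residues and another near 120 contained within it. Cut through the domain at loops and keep the sites away from the ends. Check solubility, and run kinase-dead, tag-only and no-substrate reactions in parallel. Repeatable Plk1-dependent signal in either construct keeps the region in play. Set it aside, tentatively, only if short, soluble pieces fail too. There is little evidence on how common these false negatives are, and short pieces can themselves mislead if Plk1 needs a distant docking site.

Mutate conserved sites in all positive regions, since the linker's brightness says little about function. Verify new sites by mass spectrometry, including in native protein, where they might be buried.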